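Twist a bond in a simulated molecule, and the energy may fall where it ought to climb. This can happen when single-atom energies are fixed from the training average, probably because the fitted interactions then lack a deep binding well. In general, a convenient but wrong reference deforms whatever is fitted around it.

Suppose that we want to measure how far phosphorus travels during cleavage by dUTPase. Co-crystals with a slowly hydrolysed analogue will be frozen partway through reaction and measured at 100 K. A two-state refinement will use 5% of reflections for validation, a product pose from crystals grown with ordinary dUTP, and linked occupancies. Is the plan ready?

This plan also settles a reference beforehand, leaving everything else to accommodate it. The product pose corresponds to the atomic energies, and the remaining atoms and occupancies to the interactions. In the one dUTPase characterized this way, rapidly hydrolysed dUTP yields a relaxed phosphate. Analogue cleaved within the crystal yields a post-inversion pose about 1.6 Å away, which persists without ordered metal or leaving group. The plan would confuse relaxation with travel during cleavage, and leave a peak suggesting a fifth bond.

Replace the reference with the same analogue co-crystals, aged until reaction ends. Measure the hydrolysis rate constant k, withhold fresh analogue, and harvest around and after 3/k. Accept crystals whose omit maps have lost the β- and γ-phosphates. Build their product starting from a ligand-free model, and use it in the mixture before measuring the distance.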